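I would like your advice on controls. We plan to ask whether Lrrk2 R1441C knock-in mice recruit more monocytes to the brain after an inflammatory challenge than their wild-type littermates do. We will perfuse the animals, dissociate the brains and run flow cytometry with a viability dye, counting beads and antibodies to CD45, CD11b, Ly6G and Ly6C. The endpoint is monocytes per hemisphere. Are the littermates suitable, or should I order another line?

Your littermates are the right controls. Wild types become a problem when Lrrk2 itself is stained, as their spleen cells hold too little for conjugated c41-2 to distinguish them from knockouts. Your panel counts cells by abundant surface markers, so that limit does not apply.

Include challenged and vehicle-treated mice of both genotypes, balanced across processing days. Gate live, single, CD45-high, CD11b-positive, Ly6G-negative, Ly6C-high cells, and convert events to totals with the beads. Test whether the effect of the challenge differs by genotype. Go ahead with the knock-ins and their littermates.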